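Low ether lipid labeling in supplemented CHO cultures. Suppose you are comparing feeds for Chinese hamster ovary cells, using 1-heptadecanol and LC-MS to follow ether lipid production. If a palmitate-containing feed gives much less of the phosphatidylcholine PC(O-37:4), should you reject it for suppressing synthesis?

Interpretation: PC alone cannot establish pathway inhibition or failed rescue. In wild-type HeLa, palmitate strongly reduces labeled ether PC while ether phosphatidylethanolamine (PE) only dips. In HSD17B4-deficient HeLa, it almost normalizes PE labeling and leaves PC unaltered. CHO cells may respond differently.

Action: Measure PE(O-39:7) and PC(O-37:4) with and without the supplement. Divide each by its class-matched internal standard and protein, then subtract the value from vehicle cultures given no heptadecanol. Never pool the classes. Describe any recovery confined to PE as ether PE rescue, and judge the feed with both results in view.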